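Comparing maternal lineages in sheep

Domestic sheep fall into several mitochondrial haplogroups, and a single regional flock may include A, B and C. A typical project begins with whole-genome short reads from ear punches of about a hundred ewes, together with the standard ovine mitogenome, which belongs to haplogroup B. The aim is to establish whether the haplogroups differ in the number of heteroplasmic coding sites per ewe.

The decisive step is to give each haplogroup its own reference. A shared reference appears even-handed, but it can inflate counts in distant lineages despite ample depth and conservative calling. One untested explanation is that authentic reads are lost in divergent stretches, leaving a larger share from nuclear copies.

1. Classify all ewes on a coding-region tree from a preliminary alignment, retaining those with many mixed sites.
2. Obtain a complete, error-free sequence close to each haplogroup's root.
3. Align every ewe to each sequence in turn. Hold the criteria constant, for example mapping quality over 30 and minimums of 20 for base quality, five for depth and 15% for the minor allele.
4. Within haplogroups, compare references by a rank test. Higher counts on foreign references indicate bias.
5. Compare haplogroups using matched alignments only, reporting results with and without any excluded outliers.

Support for this procedure is limited to one pipeline with mitochondrial-only references, which makes step 4 a necessary local check. A difference that vanishes was probably artifactual, although its disappearance does not establish equal heteroplasmy.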